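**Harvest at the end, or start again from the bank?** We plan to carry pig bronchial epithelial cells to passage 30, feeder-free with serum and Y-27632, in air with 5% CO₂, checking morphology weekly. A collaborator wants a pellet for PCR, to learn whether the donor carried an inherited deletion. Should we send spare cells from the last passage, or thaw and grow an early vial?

**Best answer:** Stray feeder DNA is the usual objection to genotyping cultured epithelium, but you have no feeders.

What made me pause is that you are vouching for an old culture by its appearance. Cells can look well after losing the ability to do something harder, which matters whenever an experiment calls on that ability. Pig airway cells expanded this long in ambient oxygen are a case in point: they grow nicely, then almost always detach at air-liquid interface. For that purpose you would expand at 2% O₂ and differentiate in ambient oxygen, keeping Y-27632.

Your cells, however, are going into lysis buffer. They may well have lost the ability to maintain an epithelium, but that cannot change which allele the pig inherited. Leave the incubator as it is, send the spare cells, and save the early vial.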